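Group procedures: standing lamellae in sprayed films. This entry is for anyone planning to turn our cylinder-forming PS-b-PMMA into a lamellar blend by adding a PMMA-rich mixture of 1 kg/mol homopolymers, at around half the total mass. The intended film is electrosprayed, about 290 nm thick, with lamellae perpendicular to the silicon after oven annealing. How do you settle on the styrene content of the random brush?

1. Treat neat-copolymer values as first guesses. They put vertical lamellae at 55–60% styrene, yet lamellae in blends like these can stand through the whole film on 69%. Following the rule alone could make you discard a useful brush.
2. Graft small test pieces, for example at 58% and 69% styrene, so that a wrong guess costs little.
3. Spray the exact formulation you intend to use. On 69% styrene, lamellar orientation can be vertical or mixed depending on blend composition, so one formulation cannot vouch for another.
4. Use the final thickness and anneal. A thin spin-coated stand-in, or a different temperature, may orient differently.
5. Measure grazing-incidence X-ray scattering, then cleave each piece and image its edge by SEM in several places. This is the deciding step, because a fingerprint pattern on top can conceal mixed orientation underneath.
6. Accept a brush only when the lamellae stand from substrate to surface. Record it together with the blend ratio and anneal, and use that combination for the full wafers.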